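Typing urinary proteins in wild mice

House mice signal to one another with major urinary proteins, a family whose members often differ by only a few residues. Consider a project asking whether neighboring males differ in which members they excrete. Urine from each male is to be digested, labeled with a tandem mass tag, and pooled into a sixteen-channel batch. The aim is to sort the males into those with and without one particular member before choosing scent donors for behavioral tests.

The most important design choice is to reserve channels in every batch for known negatives. These should be urines that lack the target but contain its relatives.

In pooled batches containing both positives and negatives, an absent protein can register nearly all the peptides found for it in the batch. Counting two unique peptides then misclassifies samples. Coverage, which is usefully read alongside abundance when samples are run individually, misleads as well. How much background a given urinary protein shows has to be learned from the controls.

For each peptide specific to the target, divide the male's reporter intensity by the typical intensity in that batch's negative channels. Inspect the ratios together, and check loading with an abundant family member expected in all males. As a guide from another protein family, positives tend to stand about ninefold above negatives, but faint peptides and some batches give just two- to threefold.

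Choose donors from males clearly above background and males indistinguishable from it, and confirm their types by genomic sequencing or full-length liver transcripts before interpreting the behavioral tests.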